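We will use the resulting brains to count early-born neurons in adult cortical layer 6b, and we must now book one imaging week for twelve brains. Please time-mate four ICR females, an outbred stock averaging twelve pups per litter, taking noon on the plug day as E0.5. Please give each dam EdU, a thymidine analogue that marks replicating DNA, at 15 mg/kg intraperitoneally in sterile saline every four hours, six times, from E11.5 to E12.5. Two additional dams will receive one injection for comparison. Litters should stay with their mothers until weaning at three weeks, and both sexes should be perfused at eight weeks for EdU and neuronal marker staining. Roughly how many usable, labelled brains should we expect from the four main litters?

Four litters of twelve would give 48 pups. Allowing for a plugged female that is not pregnant and ordinary losses before weaning brings that to about 35, still nearly three times the requirement. Routine breeding losses therefore do not worry me much.

Label dilution also seems minor. Layer 6b neurons are born around E11.5 to E12.5, and cells that stop dividing then retain their EdU into adulthood. The timing is appropriate, provided the animals survive.

That makes the exposure the main question. EdU has a molecular weight of 252, so each injection supplies about 60 µmol/kg, approaching 100 µM if spread through body water. Sustained exposure to just a few micromolar can damage dividing cells. Free EdU clears within an hour or so, and the 90 mg/kg total is less than twice a commonly tolerated single dose, which initially seems reassuring. However, incorporated EdU persists, provoking repair and stalling replication in subsequent cycles.

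Embryonic progenitors at this age divide roughly every eight to twelve hours, with an S phase of four to six hours. One pulse catches perhaps half of them, leaving the rest to compensate. Six pulses four hours apart catch virtually all of them, over two or three successive cycles, so cells add fresh EdU while copying already substituted DNA. This happens throughout the embryo, including the liver as it takes over blood production. I see a serious risk of resorption, stillbirth or neonatal death, with any survivors having undersized brains unsuitable for normal counts. Having four dams offers little protection because all receive the same treatment, and healthy single-injection litters would not establish its safety.

I would plan on approximately zero usable brains from the main litters. The exact toxic threshold is uncertain, but I think falling short of twelve is considerably more likely than not. Pilot one or two pulses instead, and book imaging only once healthy, labelled pups reach weaning.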